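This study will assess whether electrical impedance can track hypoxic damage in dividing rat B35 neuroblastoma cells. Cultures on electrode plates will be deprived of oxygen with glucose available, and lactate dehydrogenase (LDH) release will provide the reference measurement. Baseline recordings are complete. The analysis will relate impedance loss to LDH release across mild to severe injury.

Hypoxic cells apparently leak LDH after ATP demand outstrips supply, with serum-driven protein synthesis a major expense. Customary serum-free exposure could therefore leave almost no injury to correlate. The primary analysis will use wells given deoxygenated medium containing 10% serum, corrected against cell-free blanks. Cycloheximide (5 µg/mL) should provide protected controls by blocking translation.

Because support comes from one human line, and serum reduction increases hypoxic death in some non-neuronal cancer lines, we will first test B35 with and without serum at 24, 48 and 72 hours, alongside normoxic controls.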